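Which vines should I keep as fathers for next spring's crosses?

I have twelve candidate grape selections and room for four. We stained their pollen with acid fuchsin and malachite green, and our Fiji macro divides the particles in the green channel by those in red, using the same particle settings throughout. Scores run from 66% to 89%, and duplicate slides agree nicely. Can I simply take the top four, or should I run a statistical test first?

Check what the macro counted before you rank anything. Viable pollen of certain grapes carries little fuchsin-stained balloons, probably leaked cytoplasm, that show up only in green. With shared settings they can pass as grains. One counted balloon for every five viable grains would lift a true 70% to 84%, and your duplicates would still agree.

Look through the originals for all twelve selections, and measure some aborted grains, viable grains, and balloons. Then enter two different minimum areas. The red one must be small enough to retain every aborted grain. The green one belongs just under the smallest viable grains of your smallest-grained selection. Recalculate 100 × summed green / summed red on about 1,000 grains per sample.

How much this helps is not well established, so look at which objects vanish and compare each selection with a hand count. If the balloons are as large as real viable grains, use the hand count. Then do your statistics and choose, ideally after germinating pollen from the finalists, since staining does not show that it grows.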